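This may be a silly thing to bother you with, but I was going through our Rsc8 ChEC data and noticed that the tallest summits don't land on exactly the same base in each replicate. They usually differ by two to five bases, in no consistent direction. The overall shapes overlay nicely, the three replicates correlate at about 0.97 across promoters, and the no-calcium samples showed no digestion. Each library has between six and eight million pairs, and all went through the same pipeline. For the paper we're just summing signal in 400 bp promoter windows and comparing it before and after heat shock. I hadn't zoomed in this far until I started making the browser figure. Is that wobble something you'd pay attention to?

No, that wobble is normal, and it won't affect your comparison. MNase cuts at several neighbouring positions, and when a few have similar counts, sampling noise decides which is tallest in each library. Rsc8 is also part of a large complex working on nucleosomes, so you wouldn't expect it to mark a single base.

A processing error would tend to give a consistent offset, whereas yours goes in both directions. With matching shapes, correlations of 0.97 and clean no-calcium controls, you have good data, and a shift of five bases barely changes the sum over 400 bp. Go ahead with the heat shock analysis, using the same windows for every sample and keeping the replicates separate for the statistics.

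For the browser figure, show a kilobase or two with the normalised tracks on the same vertical scale. If they look spiky, use 10 bp bins or light smoothing for display, and say so in the legend. There's nothing here that needs repeating.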